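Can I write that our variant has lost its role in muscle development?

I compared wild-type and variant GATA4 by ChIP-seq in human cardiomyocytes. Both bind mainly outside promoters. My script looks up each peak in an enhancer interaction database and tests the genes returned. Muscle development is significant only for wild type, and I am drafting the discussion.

Not yet. The variant's sites may simply be less well cataloged, and your lookup discards whatever is missing. Rebuild both analyses so that every peak counts. Use the nearest gene within 5 kb of start sites, database targets for peaks in linked enhancers, and, crucially, the nearest gene for everything else. Keep enhancer boundaries unpadded, as widening usually does more harm than good. Repeat the enrichment with adjustment for assigned length. Then test the difference directly, allowing for peak counts, because significance in only one sample does not establish a loss.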